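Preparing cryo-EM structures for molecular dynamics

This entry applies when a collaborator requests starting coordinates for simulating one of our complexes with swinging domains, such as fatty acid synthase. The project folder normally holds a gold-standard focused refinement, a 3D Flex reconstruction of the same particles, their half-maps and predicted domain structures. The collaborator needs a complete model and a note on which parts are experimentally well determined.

1. Calculate unmasked and tightly masked Fourier shell correlations from both pairs of unfiltered half-maps. The masked curve alone can miss background noise correlated through Flex's shared deformation model.

2. Examine the unmasked tails through Nyquist, and log where any plateau or rise begins. One confined to Flex suggests overfitting. One present in both calls for checks such as a duplicate particle search.

3. With a clean tail and better density, refine against Flex to its local resolution, since the artifact is not inevitable.

4. With a suspect tail, reserve Flex for mobile domains resolved clearly more coarsely than the logged value. Filter to their local resolution and fit predictions under distance restraints. This keeps useful domain positions while excluding doubtful detail.

5. After step 4, refine the assembled model against the focused map and calculate the model-map correlation there, because its halves were refined independently. Retain reference restraints so that weak regions keep their shape.

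6. Send the curves and list each region's supporting map. Flag side chains inherited from predictions, which the simulator might otherwise take as observed.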